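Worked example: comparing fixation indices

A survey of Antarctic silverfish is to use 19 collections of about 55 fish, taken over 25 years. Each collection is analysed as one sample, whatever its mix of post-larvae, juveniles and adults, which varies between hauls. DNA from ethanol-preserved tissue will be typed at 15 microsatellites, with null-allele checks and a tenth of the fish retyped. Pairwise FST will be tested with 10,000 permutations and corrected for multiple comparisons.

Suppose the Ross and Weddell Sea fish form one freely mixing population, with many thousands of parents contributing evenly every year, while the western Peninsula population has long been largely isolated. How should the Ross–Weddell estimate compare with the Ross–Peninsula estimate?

The collections differ in life stage and year, which can matter because a haul of young fish may represent only a few families and so differ genetically from its own population. That requires few parents or very uneven reproductive success. Here, many thousands contribute evenly each year, so every cohort is effectively a random draw from the same gene pool, and drift over 25 years is negligible. Treating each collection as one sample therefore does not distort the comparison.

The Ross–Weddell estimate should be close to zero, with sampling error scattering individual pairs slightly above or below it, and the tests should generally be nonsignificant after correction. Long isolation allows the Peninsula's allele frequencies to diverge, so its comparisons with Ross Sea collections should be consistently positive, and significant if that divergence exceeds the sampling noise. The values may still be small, because large populations drift slowly and highly variable microsatellites limit FST.

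**The Ross–Peninsula estimate should be the larger, with Ross–Weddell approximately zero.**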